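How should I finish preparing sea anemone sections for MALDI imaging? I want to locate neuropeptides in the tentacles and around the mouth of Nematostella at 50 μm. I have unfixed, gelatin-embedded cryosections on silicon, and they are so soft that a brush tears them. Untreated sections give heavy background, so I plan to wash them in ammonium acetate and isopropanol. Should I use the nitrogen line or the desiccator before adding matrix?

Either could crack tissue that soft, enough to distort a 50 μm map. The likely culprit is capillary pressure, roughly 2γ/r for surface tension γ and pore radius r, and slower evaporation does not remove it. Supercritical CO₂ drying avoids the liquid–gas interface altogether.

Wash for 10 s in ice-cold 150 mM ammonium acetate and 30 s in pure isopropanol. **Move the section, still wet, into enough isopropanol to cover it in a critical point dryer.** Fill with bone-dry liquid CO₂, slowly for 90 s and normally for 30 s. Purge for 4 min, or longer if solvent remains. Hold above 1200 psi and 31 °C for 4 min, bleed slowly to 550 psi while warm, and vent.

Sublime about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid, then humidify over 1 ml of 5% acetic acid for 225 s at 85 °C.

Support for this is qualitative and limited to planarians, and some tissue may still be lost. Try each drying method on adjacent sections, scoring cracks, peptide intensity and signal outside the tissue.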